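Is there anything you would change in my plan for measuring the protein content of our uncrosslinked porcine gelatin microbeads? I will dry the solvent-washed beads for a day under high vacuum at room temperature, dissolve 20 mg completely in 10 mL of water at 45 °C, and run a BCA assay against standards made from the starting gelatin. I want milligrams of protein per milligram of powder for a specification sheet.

The color in a BCA assay comes from dissolved protein reducing copper, so your reading depends on how much protein is in solution. How quickly the powder first took up water does not enter into it.

Wetting speed matters when these beads are mixed briefly between syringes and tested for stiffness. High vacuum slows their hydration and delays gelation, which is why beads for that purpose are air-dried or given an hour's soak. You are dissolving them completely in warm water, and slower wetting leaves the amount of protein unchanged. Thorough drying also helps you, since retained solvent would add to the weighed mass.

Weigh the powder promptly, stir at 45 °C until no particles remain, and dilute into the range of your standards. Run the samples, a blank and the gelatin standards together, allowing for moisture in the gelatin used for the standards. Multiply the measured concentration in mg/mL by the dilution factor and by 10 mL, then divide by the powder mass in milligrams. Go ahead with vacuum drying as planned.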